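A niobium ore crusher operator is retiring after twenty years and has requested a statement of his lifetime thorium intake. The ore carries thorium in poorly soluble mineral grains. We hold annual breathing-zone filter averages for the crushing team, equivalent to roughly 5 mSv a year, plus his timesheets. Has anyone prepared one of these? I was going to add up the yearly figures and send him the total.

That total could understate his intake severalfold, because it assumes that the sampler caught coarse dust, that he resembled his teammates, and that the assumed breathing rate suited his work. Verify each, and correct the filters for alpha self-absorption.

Then check what he has retained. Ask a dosimetry laboratory whether his expected signal is measurable above detection limits and unexposed controls. If so, obtain repeated 24-hour urine ICP-MS results and, where feasible, a lung count. Have the laboratory predict both for 1 Bq/day over his twenty years, using current ICRP models, slow Type S absorption, nose breathing and your measured particle size.

Subtract background and divide each result by its prediction. Multiply that daily intake by the days in the modelled period, and compare with your total. Vary dissolution, particle size and mouth breathing to give a range. Resolve persistent disagreement by examining sampling, grouping and respirator use before revising his record.

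Experience of this shortfall comes from mineral sands, so its size for niobium ore is unknown. His own measurements are the way to find out.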